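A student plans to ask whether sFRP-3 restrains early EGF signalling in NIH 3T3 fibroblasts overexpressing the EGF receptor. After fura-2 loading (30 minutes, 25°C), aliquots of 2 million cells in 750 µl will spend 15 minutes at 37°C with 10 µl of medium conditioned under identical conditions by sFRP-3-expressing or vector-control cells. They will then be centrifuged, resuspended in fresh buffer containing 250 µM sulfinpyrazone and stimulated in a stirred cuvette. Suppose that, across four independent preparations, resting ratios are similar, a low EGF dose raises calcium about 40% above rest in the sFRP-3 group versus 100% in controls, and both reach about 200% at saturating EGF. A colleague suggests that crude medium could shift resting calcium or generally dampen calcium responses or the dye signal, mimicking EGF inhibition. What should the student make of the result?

I'd start by asking what a nonspecific effect of the medium would look like. Ten microlitres in 750 µl is only about 1.3% by volume, and most of that is removed when the cells are spun down and resuspended. Little remains in the cuvette to fluoresce or quench fura-2, and ratioing largely cancels differences in dye content or cell recovery. Both groups also receive identically conditioned medium, so its ordinary constituents are matched. A lasting shift in resting calcium could distort responses expressed relative to rest, but the resting ratios are similar.

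Could the cells or the dye simply be less responsive? To turn a 100% rise into a 40% rise, general dampening would have to remove about 60% of the response. If that came from depleted stores, sick cells or a compressed dye signal, I would expect a clearly smaller response at saturating EGF too. Instead, both groups reach about 200%. A shared ceiling could conceal a modest defect, but a roughly threefold signal is normally within fura-2's range, and nothing here points to such a defect.

I also wonder whether washing leaves any sFRP-3 to act. Soluble protein would mostly be lost, but sFRPs can associate with cell surfaces and matrix, and changes induced during pretreatment can persist. Washout would tend to shrink a real difference, so it doesn't explain this one away, although it makes simple capture of EGF in solution a less likely mechanism.

I would therefore take the result as good evidence that sFRP-3-conditioned medium reduces the sensitivity of the early calcium response to EGF while preserving its maximum. The matched medium, unchanged baseline and intact maximal response answer the colleague's objection well. The student can report inhibition that high EGF overcomes, leaving open whether sFRP-3 acts on the ligand, on the receptor or indirectly.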